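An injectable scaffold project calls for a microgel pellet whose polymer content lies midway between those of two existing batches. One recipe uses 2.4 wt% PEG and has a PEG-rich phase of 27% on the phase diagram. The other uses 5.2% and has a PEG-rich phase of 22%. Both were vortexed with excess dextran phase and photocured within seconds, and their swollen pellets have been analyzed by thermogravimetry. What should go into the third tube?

Start with 3.8% overall PEG. Aiming for a PEG-rich phase of 24.5% would assume that the droplets gel at equilibrium. They apparently gel while still partly homogenized by the vortexer, so the useful variable is the whole mixture's PEG concentration, P.

Swelling and packing dilute the captured polymer, leaving a pellet fraction of approximately w = c + kP. If the existing pellets were packed alike and have fractions w1 and w2, then k = (w2 − w1)/(5.2 − 2.4) and c = w1 − 2.4k. Setting w = (w1 + w2)/2 and solving gives P = 3.8%.

Add enough dextran to remain comfortably biphasic, with the dextran-rich phase dominant. Cure just as quickly as before, since a lengthy pause pushes polymer content upward. Repeat the original washing and packing, and divide the mass lost at about 350–425 °C by the wet mass.

Two points cannot establish linearity, and wider evidence is sparse, so make the 3.8% recipe on two tie-lines and see whether both land near the midpoint. Test stiffness separately, because it also depends on the phase volume ratio.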